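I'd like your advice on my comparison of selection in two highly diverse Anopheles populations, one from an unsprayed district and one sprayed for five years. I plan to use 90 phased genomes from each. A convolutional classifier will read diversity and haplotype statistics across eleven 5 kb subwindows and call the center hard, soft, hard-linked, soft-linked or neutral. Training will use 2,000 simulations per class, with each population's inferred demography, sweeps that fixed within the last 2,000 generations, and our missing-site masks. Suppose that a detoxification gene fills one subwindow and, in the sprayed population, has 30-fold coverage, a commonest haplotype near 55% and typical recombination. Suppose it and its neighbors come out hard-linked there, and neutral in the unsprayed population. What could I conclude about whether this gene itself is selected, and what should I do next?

Does hard-linked mean that the gene is only a hitchhiker? Only if the true history resembles a training class. Every simulated sweep has fixed, yet the commonest haplotype here is near 55%. An ongoing sweep retains diversity alongside one common haplotype, which can resemble the flank of a completed sweep, though results differ between labs on whether classifiers tend to call such sweeps linked.

Would I expect fixation by now? Assuming twelve generations a year, spraying spans 5 × 12 = 60 generations. Rising from an assumed 0.1% to 99% requires a log-odds gain of 6.9 + 4.6 = 11.5, or an advantage near 11.5/60 = 0.19 per generation. Insecticides could impose that or severalfold less, so timing settles nothing, and an incomplete sweep remains plausible.

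Could the signal be an artifact? Thirty-fold coverage argues against poor genotyping, typical recombination against a cold spot, and masks and demography are modeled. A 55% haplotype across 5 kb is striking in such diverse mosquitoes, although the neutral unsprayed call does not prove that spraying caused it.

Could a completed sweep nearby explain it? Yes, but then I would expect a diversity trough called hard, with haplotype frequency climbing toward it. A run of linked calls without a center would instead suggest a missing class.

What would I conclude? The region is probably under recent selection in the sprayed population, but these calls neither establish nor exclude the gene as the target. I would retrain with incomplete hard and soft sweeps, and their linked classes, starting within the spraying period, then rescan the wider region. My one precaution is to confirm on held-out partial sweeps that the new classifier can locate the target to one subwindow, since recent sweeps can be much broader.

I am confident that the present label cannot clear the gene, and I tentatively expect an ongoing sweep in or near it.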